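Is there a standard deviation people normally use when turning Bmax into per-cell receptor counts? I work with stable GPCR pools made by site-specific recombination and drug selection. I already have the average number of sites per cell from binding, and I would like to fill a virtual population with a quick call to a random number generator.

A quick bell curve could give receptors to cells that have none and shortchange the real expressers. Drug-resistant, single-site pools are uniform for some receptors but stretch from undetectable to very high for others, so there is no dependable default.

Run flow cytometry against parental cells, subtract background, scale to your mean M and resample. Without that, treat the shape as unknown. Try zero-receptor fractions f of 0, 0.25 and 0.5, with lognormal expressers averaging M/(1 − f) and coefficients of variation of 35% to 150%. If your conclusions shift, measure.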